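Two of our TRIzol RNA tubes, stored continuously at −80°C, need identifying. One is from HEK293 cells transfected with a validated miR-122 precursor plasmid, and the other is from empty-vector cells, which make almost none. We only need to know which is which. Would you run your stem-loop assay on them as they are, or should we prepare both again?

Degradation is unlikely to matter after unbroken storage at that temperature.

One sample does contain a template alongside its product, and an assay that sees both will overstate the product. Stem-loop assays can detect precursor-encoding plasmid, largely unseen by no-RT controls, probably because reverse transcriptase copies DNA. That may well happen here.

It would mislead you only if you needed to know how much miRNA was made, or whether any was. For identification, plasmid signal and real miR-122 point to the same tube, since the empty vector supplies neither.

Send them as they are. We will reverse transcribe 10 ng from each, and label the one with the much earlier miR-122 Ct as the precursor-plasmid sample.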